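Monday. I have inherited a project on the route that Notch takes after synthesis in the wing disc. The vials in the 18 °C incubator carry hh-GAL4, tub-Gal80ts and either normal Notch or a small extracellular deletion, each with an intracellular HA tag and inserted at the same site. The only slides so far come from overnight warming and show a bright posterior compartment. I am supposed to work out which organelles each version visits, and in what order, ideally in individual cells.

My instinct is to warm them for at least six hours, since strong staining takes all night. But I only need detectable protein, and a long induction mixes molecules of very different ages. Two hours out of Gal80ts repression can be enough to light up isolated cells among dark neighbours, while their Notch is still in the endoplasmic reticulum (ER). That would give me a starting line and single-cell resolution without clones.

So I will move larvae from 18 °C to 29 °C for two hours, fix one batch at once, and put the others back at 18 °C for one, two or four hours. Both constructs go through together.

The microscopy needs the most care. I must search the posterior compartment at high magnification and take stacks through the whole cell height, because the first puncta surround the nucleus and an apical section could look empty. The anterior compartment sets my background. If positive cells run together I will shorten the pulse, and if a proper search finds none I will lengthen it.

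Those early dots could pass for endosomes, so every location gets a marker. At the start I expect overlap with Calnexin. At one hour I expect Golgi above the nucleus, checked with Golgin84. At two hours the whole apical membrane should be labelled, which I can compare with endogenously tagged Notch. By four hours I will also look for endosomes and nuclear signal, using Rab5, Rab7 and a DNA stain. Nuclear HA would suggest cleavage even if target genes look silent.

I should not wait for the subapical honeycomb. For clearance from the membrane I would induce for about 14 hours and chase for about 28.

These timings rest on limited, qualitative evidence, so the normal construct must show the expected order first. I can then report a gross block in the deletion, but cannot rule out a modest slowing.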